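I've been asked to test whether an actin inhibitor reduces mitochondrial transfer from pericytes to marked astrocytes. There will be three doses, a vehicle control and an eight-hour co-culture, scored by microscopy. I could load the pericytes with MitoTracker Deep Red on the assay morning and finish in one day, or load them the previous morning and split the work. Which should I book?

What will I actually be counting? Arrival of a colour, from which I infer arrival of an object. If the colour has its own way of getting there, I'll record deliveries that never happened. I remember that marmoset sperm can fluoresce without detectably carrying the fluorescent transgene, possibly because immune cells acquired from a transgenic littermate leave protein on them.

My equivalent is an astrocyte with red mitochondria that are all its own. Newly loaded pericytes release dye even after rinsing, and diffusion needs no actin. That would put a false signal under every dose, so an inhibitor that stopped transfer entirely might look feeble. The vehicle wells wouldn't expose this, since they would contain the same background.

So I'll book two days. The donors need roughly 24 hours to lose their spare dye, and an hour's pause can't be relied on. I'll stain at 100 nM for 20 minutes, rinse with PBS, wash five times with medium, and leave them attached in dye-free medium until the next morning. At harvest I'll wash the pellet twice. Every run gets the same interval, plus eight-hour wells with donors in 0.4 µm inserts, where astrocyte staining should be near zero.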